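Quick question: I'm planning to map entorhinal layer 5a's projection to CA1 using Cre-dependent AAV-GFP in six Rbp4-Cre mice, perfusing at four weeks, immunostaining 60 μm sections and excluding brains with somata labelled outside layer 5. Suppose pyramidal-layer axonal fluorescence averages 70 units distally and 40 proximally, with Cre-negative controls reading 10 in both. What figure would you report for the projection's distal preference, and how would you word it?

GFP fills the whole axon, so your signal includes any fibres passing through as well as those making synapses. Could traffic heading for proximal CA1 be inflating the distal reading? To explain the difference, it would have to supply half the specific distal signal within the pyramidal layer itself. The main entorhinal routes run through the alveus and stratum lacunosum-moleculare, outside your measurement, so that seems unlikely. Besides, you are mapping the distribution of axons, and every labelled axon legitimately counts towards that. I'm comfortable using these readings.

Taking off the Cre-negative background leaves 60 units distally and 30 proximally, which gives 2.0. The raw ratio of 1.75 would understate the preference. I'd calculate the corrected ratio for each included mouse and give the mean with its confidence interval.

I'd report a twofold distal preference and write, "Background-subtracted fluorescence of entorhinal layer 5a axons in the CA1 pyramidal layer was approximately twice as high distally as proximally (60 versus 30 arbitrary units)."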